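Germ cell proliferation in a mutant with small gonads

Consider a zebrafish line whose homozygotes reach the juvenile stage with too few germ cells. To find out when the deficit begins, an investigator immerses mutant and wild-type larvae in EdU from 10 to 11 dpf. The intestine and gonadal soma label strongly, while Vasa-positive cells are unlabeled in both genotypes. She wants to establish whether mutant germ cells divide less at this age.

These data cannot decide the matter. Larval germ cells may show no EdU while actively multiplying, so a somatic positive control does not make their zero meaningful. Experience varies among laboratories; check locally whether wild-type numbers rise despite absent labeling.

Use phospho-histone H3 (pHH3), an endogenous mark that requires no uptake. Stain fixed, closely staged larvae with mouse anti-pHH3 and rabbit anti-Vasa. Develop pHH3 with an HRP secondary and fluorescent tyramide, and Vasa with a fluorescent secondary. Image entire gonads at steps of 5 µm or less.

Count every germ cell with signal throughout its nucleus as positive. Accepting only metaphase and anaphase figures discards these prophase cells. With amplification and this scoring rule, roughly half of wild-type germ cells may be positive at 10 dpf, ample for a comparison.

For each gonad, calculate 100 × positive germ cells / all germ cells. This is a relative index, since G2 cells may contribute. Confirm differences with counts every two days from 8 to 14 dpf, and assess death by TUNEL.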